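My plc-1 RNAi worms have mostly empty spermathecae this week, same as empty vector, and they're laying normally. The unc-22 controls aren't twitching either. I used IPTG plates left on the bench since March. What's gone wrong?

The old plates are the likeliest culprit, since IPTG and ampicillin lose activity in plates stored warm. With unc-22 failing too, the RNAi isn't working, so this says nothing about plc-1.

Pour fresh NGM with 1 mM IPTG and 25 µg/ml carbenicillin, store at 4°C and use within a month. Seed with fresh cultures, induce overnight at room temperature and add new worms. Running unc-22 on old and new plates will confirm the cause.

If fresh plates also fail, check these:

- The bacteria may have lost activity. Restreak the HT115 stocks on ampicillin and tetracycline, omitting tetracycline during induction.
- Carried-over OP50 or contaminants may be diluting the dose, so start from bleached eggs.
- Your worms may respond poorly to RNAi, which running N2 alongside will reveal.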